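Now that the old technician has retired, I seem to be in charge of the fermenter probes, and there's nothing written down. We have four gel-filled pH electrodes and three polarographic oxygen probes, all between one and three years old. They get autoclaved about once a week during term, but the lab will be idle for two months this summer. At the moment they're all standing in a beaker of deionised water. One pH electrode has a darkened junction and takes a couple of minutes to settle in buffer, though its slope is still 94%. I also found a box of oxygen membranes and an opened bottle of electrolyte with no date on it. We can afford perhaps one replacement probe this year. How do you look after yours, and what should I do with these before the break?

Get the pH electrodes out of the deionised water today, because it leaches salt from the reference. Store them upright in 3 M KCl, or pH 4 buffer until you have some.

Before the break, I would do the following:

- Soak all four pH electrodes in KCl for a day or two, then calibrate at pH 7 and 4. Aim for a slope of 95 to 102%, an offset within 30 mV and settling within a minute.
- Clean the dark junction with thiourea/HCl cleaner for silver sulphide, then pepsin/HCl for protein if it remains slow. Soak overnight in KCl and retest. Its 94% slope is usable.
- Replace the undated electrolyte, and check that the membranes fit your model.
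- Refill the oxygen probes, replace damaged membranes and polarise for at least six hours. They should read steadily in air and near zero in nitrogen or fresh sulphite solution.
- For the summer, store the oxygen probes drained, rinsed, dry and capped, unless their manual says otherwise. Refill and polarise the day before use.

During term, calibrate pH before autoclaving and oxygen afterwards. Number each probe and log its cycles, slope and response time.

Hold the money until you retest after summer. The slow pH electrode is the likeliest purchase, since gel references can't be refilled.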